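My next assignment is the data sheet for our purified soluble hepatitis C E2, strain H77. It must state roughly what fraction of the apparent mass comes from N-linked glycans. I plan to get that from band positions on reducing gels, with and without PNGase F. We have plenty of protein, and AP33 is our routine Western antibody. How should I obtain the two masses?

Most people would reach for the AP33 blot, since that antibody doesn't depend on sugar. It would give me only one mass, because AP33 misses this E2 after PNGase F even though the protein is still in the gel.

My calculation needs both: (untreated mass − digested mass) / untreated mass. Bands near 65 and 35 kDa would give a little under half. I'll take both positions from a Coomassie gel, with PNGase F alone in a neighboring lane, since the enzyme also runs around 35 kDa.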